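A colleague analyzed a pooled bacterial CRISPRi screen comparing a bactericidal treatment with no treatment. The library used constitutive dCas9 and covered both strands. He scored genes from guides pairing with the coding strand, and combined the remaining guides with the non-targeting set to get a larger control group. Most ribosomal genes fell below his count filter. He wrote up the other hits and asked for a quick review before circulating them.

The enlarged control group probably contains hits. Template-strand guides repress mildly, which is enough to affect dosage-sensitive ribosomal genes whose strong guides disappear before treatment. He should rebuild the null from non-targeting guides only, then score the missing essential genes separately from their template-strand guides, using log2(stressed/untreated) frequencies. Plotting those guides by functional class should reveal whether translation shifts toward tolerance, as expected. Flat results remain inconclusive. Since direct evidence covers only antibiotics in one species, and slow growth can imitate protection, he should confirm any shift with absolute colony counts.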